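Equal numbers of integrated HIV reporter copies in treated and untreated T cells, a week after infection, might suggest that a drug fails to block integration. Yet an effective drug can give this result if it also silences the virus. Cells expressing viral genes are probably outgrown, lowering the untreated count. More generally, when the event being counted accompanies a growth disadvantage, proliferation erodes the evidence of it.

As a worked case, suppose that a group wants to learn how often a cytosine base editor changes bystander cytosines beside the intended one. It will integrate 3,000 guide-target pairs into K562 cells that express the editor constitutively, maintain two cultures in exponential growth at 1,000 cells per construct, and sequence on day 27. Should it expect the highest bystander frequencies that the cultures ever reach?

The design treats a dividing population as a cumulative record. Like an integrated viral copy, an edit is permanent within its lineage, but that lineage may lose ground. Cells with the most active editor should carry the most bystander changes, and would also suffer most from any toxicity. Their dilution would make guides appear cleaner than they are.

Toxicity is only a proposed explanation, but in K562 average editing can decrease, and replicates grow apart, from about three weeks despite high coverage. Day 27 therefore cannot be assumed to give a maximum.

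The group should centre its harvests on days 10, 14 and 17, bracketed by days 3, 6, 21 and 27. It should identify consecutive days with near-peak editing and good replicate agreement, then calculate each bystander frequency from reads pooled over those days, separately for each culture.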